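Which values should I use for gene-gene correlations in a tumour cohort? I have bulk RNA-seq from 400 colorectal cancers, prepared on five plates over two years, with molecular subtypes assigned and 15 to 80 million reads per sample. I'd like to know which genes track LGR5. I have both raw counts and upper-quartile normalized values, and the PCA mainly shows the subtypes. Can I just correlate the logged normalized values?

Test every normalized gene against library size first, and correct gene-wise if you find dependence. Many genes' counts are not proportional to library size, so scaling can leave or introduce trends. These can create or hide strong correlations, even with a clean PCA.

**Diagnose**

1. Calculate L, the log library size, from filtered raw counts.
2. Find each normalized gene's Spearman correlation with L. Without dependence, about 95% lie within ±2/√n, which is ±0.10 for you. Examine both tails.
3. Plot LGR5 (A) and each candidate (B) against L, however well expressed. Compare rAB with (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)].

If dependence is negligible, use your existing values.

**Otherwise, apply RUV-III with pseudo-replicates**

1. Within each subtype and plate having at least 12 tumours, average expression over the three largest libraries and separately over the three smallest. These two pseudo-samples make one replicate set. Add similar sets across batches or purity extremes if that variation is unwanted.
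2. Pick negative control genes that carry the unwanted variation but little biology, beginning with housekeeping genes.
3. On the log raw count scale, subtract each set's mean from its pseudo-samples. The top k right singular vectors of this pseudo-sample-by-gene matrix become the rows of α.
4. With Y the sample-by-gene log counts, Yc its centred control columns and αc the control columns of α, calculate W = Yc·αcᵀ(αc·αcᵀ)⁻¹.
5. Correlate genes in Y − Wα, using the smallest k that clears the dependence while keeping subtypes and known co-expression.

Confirm key pairs on another platform, and examine cell composition separately. Plot L against processing date too, since it may stand in for other technical changes; errors may be smaller within one plate. If you cannot form groups, regress each gene on L. RUV-III has not been shown to beat that, and either can erase biology confounded with library size.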